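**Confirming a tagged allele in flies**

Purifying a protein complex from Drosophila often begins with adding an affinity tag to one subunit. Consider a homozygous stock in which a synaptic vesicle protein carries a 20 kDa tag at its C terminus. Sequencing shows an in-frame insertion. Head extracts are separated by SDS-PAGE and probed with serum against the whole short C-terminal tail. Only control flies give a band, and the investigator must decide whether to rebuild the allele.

A polyclonal serum against a short peptide can behave much like a monoclonal, with nearly all its binding directed at one site. Where that site includes the free carboxyl terminus, a tag eliminates it, although every original residue remains and the protein is fully denatured. A blank lane is therefore insufficient reason to abandon a stock. Such complete losses of recognition are sparsely documented, and the free-terminus explanation is plausible but unproven, so each serum must be assessed directly.

Run control and tagged extracts on two identical gels. Develop one blot with the tail serum and the other with an antibody to a separate region of the subunit. The expected fusion lies about 20 kDa above the control band.

When both reagents reveal it, both are usable. When only the second does, the allele is expressed, and the tail serum is useful solely for detecting untagged subunit. When neither does, expression has yet to be demonstrated. An antibody to the tag offers further confirmation, but cannot rule out native protein. Follow the subsequent purification with a reagent proven to detect the fusion.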